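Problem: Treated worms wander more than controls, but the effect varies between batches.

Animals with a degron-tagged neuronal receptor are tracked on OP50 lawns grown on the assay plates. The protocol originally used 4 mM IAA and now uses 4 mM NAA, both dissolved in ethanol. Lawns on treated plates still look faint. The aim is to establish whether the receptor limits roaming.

Likely cause: Roaming responds to food, and exchanging one ethanol-dissolved free acid for another is unlikely to restore the lawn. Bacteria tend to do better on the potassium salt K-NAA dissolved in water, although it supplies the same active ion as NAA. This rests on limited, qualitative evidence, and the cause could be ethanol, acid form or both.

Check: Seed plain, ethanol-only and auxin plates identically, including K-NAA with and without matched ethanol. Inspect them before adding worms.

Remedy:

1. Dissolve K-NAA in water at 250 mM. Add 4 mL per liter to agar at about 50°C for 1 mM, increasing the dose only if the receptor persists.
2. Run a roaming pilot on both K-NAA and IAA, including untagged animals. Either auxin may reveal a phenotype that the other misses, so a healthy lawn does not validate a negative result.
3. Pair K-NAA with plain plates and IAA with ethanol plates. The required ethanol percentage is stock ethanol percentage × final auxin concentration ÷ stock auxin concentration.
4. If lawns remain unequal, supply equal amounts of concentrated bacteria.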